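Judged hastily by its mass, a marker in beer made from fungus-infected barley is the plant compound coumaroylserotonin. In fact it is an isomer, with one oxygen on the other side of an amide bond. Its fragments and retention differ from those of the authentic standard.

Agreement on one property leaves room for several molecules, and the familiar candidate is too readily accepted.

**Worked case**

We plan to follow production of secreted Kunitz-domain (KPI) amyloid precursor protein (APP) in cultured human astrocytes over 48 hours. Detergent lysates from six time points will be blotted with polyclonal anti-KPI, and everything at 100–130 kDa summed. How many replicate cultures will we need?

Replication cannot repair a mistaken assignment. Apparent size is doing the job that mass did in the beer, and lysates contain uncleaved APP of about the expected size. More cultures would only make an overestimate more precise.

In human cortex, anti-KPI can also detect a band near 100 kDa, possibly immature APP or APLP2, that cleavage-specific sAPPα and sAPPβ antibodies miss. Astrocytes may or may not show it. Run pilot lysate beside conditioned medium on a 7.5% gel, co-probing with anti-sAPPα. Quantify only the KPI band aligned with the upper sAPPα band, reporting it as pooled APP-KPI. For secretion, choose replicate numbers from the variance of the upper cleavage-specific bands in the medium.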